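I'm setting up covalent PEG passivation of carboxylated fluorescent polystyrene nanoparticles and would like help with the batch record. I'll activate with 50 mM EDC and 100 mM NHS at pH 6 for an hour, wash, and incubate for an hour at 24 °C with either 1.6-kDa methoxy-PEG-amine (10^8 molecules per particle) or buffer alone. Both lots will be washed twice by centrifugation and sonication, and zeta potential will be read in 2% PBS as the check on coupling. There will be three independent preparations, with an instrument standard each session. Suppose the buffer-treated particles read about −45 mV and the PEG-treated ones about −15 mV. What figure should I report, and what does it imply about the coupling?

I want to know what, besides coupling, could move these particles by 30 mV. EDC can leave N-acylurea groups, and surviving NHS esters mask carboxylates, so activation alone can reduce the negative charge. Washing and sonication can also strip surfactant. But both lots go through all of that, and the buffer lot still reads −45 mV, so those steps are unlikely to explain the difference.

Next I consider the PEG itself. At 10^8 molecules per particle, some could adsorb, with the protonated amine pairing with a carboxylate or the chain lying on polystyrene. However, a 1.6-kDa PEG is very soluble and has only one charge and no substantial hydrophobic anchor, so it should largely leave during two washes and dilution for measurement. If each wash leaves a few percent of the liquid, free PEG falls roughly a thousandfold, making a viscosity effect unlikely too.

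How much would have to stay? In 2% PBS, the ionic strength is roughly 3 mM and the Debye length about 5 nm. Cutting the potential to a third requires moving the slipping plane out by roughly 5 nm, removing much of the charge, or some of each. A sparse, flat residue of short PEG might give several millivolts, but hardly thirty. Grafting does both jobs, converting carboxylates to neutral amides and anchoring a layer a few nanometers thick. The dilute PBS keeps pH and screening comparable between lots.

I would report a zeta potential of about −15 mV for the PEG-treated particles, against −45 mV for the activated, buffer-treated control, a shift of +30 mV. I would include the standard deviation across the three preparations and the medium, pH and temperature. That supports successful covalent PEG coupling and passes the batch check. I would not convert it to a percentage of groups coupled, because zeta potential reflects both charge loss and layer thickness, and some residual negative charge is expected.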